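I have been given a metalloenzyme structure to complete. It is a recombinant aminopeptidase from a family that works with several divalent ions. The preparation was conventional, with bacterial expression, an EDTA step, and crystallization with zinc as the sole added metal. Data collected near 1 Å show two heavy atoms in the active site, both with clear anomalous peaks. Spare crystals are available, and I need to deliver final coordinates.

Peaks like these come from whatever the enzyme held when it crystallized, which may be host manganese that outlasted the EDTA. Evidence on how often this happens is thin, so I must test my own crystal. Simply refining zinc would tell me little, since it fits a manganese site at about 0.8 occupancy and both metals give anomalous signal here.

I will back-soak a spare and record its fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV. Then I will collect from that crystal at 0.98 and 1.305 Å, straddling the zinc edge, with Friedel mates unmerged. Both anomalous maps will use refined model phases and one resolution cutoff.

For each site, I will divide the long-wavelength peak by the short-wavelength peak, calibrating against sulfur where visible. Zinc predicts about 0.2, manganese predicts about 1.6, and intermediate values may mean a mixture. Iron, cobalt, nickel and copper also rise, so fluorescence must name the element. Only then will I finish refinement with that metal's scattering factors and distances.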